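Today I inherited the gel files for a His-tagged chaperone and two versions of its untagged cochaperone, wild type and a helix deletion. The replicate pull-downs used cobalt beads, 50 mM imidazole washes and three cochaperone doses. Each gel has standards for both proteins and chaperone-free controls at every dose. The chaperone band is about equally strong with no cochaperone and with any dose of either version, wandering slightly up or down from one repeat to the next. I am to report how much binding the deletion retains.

With cobalt and this much imidazole, I want to think before using the bait as a loading control. Such washes can remove tagged protein, and sometimes a binding partner reduces that loss. Wild type then brings down extra bait, so dividing by bait makes a weak mutant look better than it is.

The sign would be a chaperone band that consistently followed cochaperone dose or identity. Here it matches the lane without cochaperone throughout, and its small deviations change direction between repeats. That is ordinary handling scatter, so I will use the usual ratio, which may remove some noise.

First, I will note the chaperone input, bead volume, washes and fraction loaded for the figure legend, and pair the lanes by dose within each repeat.

Second, I will turn every band into pmol using the standards for that protein on that gel, since equal staining need not mean equal amounts.

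Third, I will subtract the cochaperone found in the corresponding chaperone-free control. Each version and dose needs its own subtraction, because the deletion could alter how much sticks to the resin.

Fourth, I will divide that corrected amount by the chaperone recovered in the same pull-down lane.

Fifth, I will divide the deletion's ratio by the wild-type ratio at each dose. I will do this separately for each independent repeat, then show the individual values with their mean and spread.

Sixth, I will plot chaperone recovery next to the result, including the lane without cochaperone, so readers can see why the denominator is sound.

My report will give the fraction of wild-type binding retained under these conditions. A washed pull-down does not supply a dissociation constant, and another capture format could give a defect of a different size. For the question I was asked, cochaperone per recovered chaperone is the right number.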